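Can a precise measurement put candidates in the wrong order? Polymer coatings on nanotubes are often estimated from weight lost on heating in oxygen. With polyamine coatings, the tubes probably burn too, inflating the estimate even after a bare-tube blank is subtracted.

Likewise, ranking a gland's peptides by whole-transcript RNA counts can promote a scarce one, because some genes, for unknown reasons, have most reads outside the coding region. Both totals include something besides their target.

**Exercise.**

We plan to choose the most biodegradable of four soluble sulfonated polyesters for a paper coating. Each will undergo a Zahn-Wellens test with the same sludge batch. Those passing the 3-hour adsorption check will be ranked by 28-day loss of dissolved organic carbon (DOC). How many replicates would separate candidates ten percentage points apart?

**Solution.** The ranking rests on a sum, and replication cannot remove an unwanted term from a sum. DOC loss corresponds to the weight loss or read count, and carbon stuck to surfaces to the burning tubes or extra reads. The stickiest candidate might win.

A clean 3-hour result leaves later sorption open, probably of breakdown products, so removal can greatly exceed biodegradation. Pilot each polymer in triplicate sealed bottles with CO₂ traps, using 100–500 mg/L solids at 2.5–4 mg per mg test carbon. Measure oxygen uptake and DOC in the same bottles. Rank on blank-corrected uptake as a percentage of theoretical demand, and choose the replicate number from its scatter.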